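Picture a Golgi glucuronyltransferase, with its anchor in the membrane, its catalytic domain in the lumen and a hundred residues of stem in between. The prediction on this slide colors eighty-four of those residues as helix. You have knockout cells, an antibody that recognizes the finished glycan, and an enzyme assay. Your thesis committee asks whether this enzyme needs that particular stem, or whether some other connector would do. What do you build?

Many of you will say a hundred glycines and serines, to keep the length the same. But convert that to distance. At 1.5 ångströms per helical residue and 3.5 per extended residue, the stem reaches about 180 ångströms. Your floppy substitute can reach 350. And an overlong connector can cost you activity, just as a stubby one can.

So build three: a tiny one, the full hundred, and one of fifty to sixty. Bet on the middle one, but make them all, because the evidence behind that bet is slim.

Put them into your knockout cells next to wild type. Measure the glycan, measure activity per amount of enzyme, and check that each protein gets out of the endoplasmic reticulum.

Now, which result answers your committee? The best one does. Suppose two fail and one works perfectly. That enzyme has none of the original stem, so under your conditions activity cannot require it. If all three disappoint, search around the best length. And whether the stem keeps the protein stable or helps it assemble takes separate experiments.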